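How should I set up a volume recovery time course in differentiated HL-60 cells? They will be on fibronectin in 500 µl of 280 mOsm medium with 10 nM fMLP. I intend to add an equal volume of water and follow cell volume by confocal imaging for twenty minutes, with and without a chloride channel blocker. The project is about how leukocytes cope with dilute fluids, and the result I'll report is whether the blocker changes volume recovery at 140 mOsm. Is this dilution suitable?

Yes, an equal volume of water is right for this question.

That recipe causes trouble when it is used to claim that membrane tension went up. In attached, fMLP-stimulated HL-60 cells, 140 mOsm can leave polarity intact and tether force not detectably higher, while 70 mOsm raises force and abolishes polarity. The response varies between laboratories, so people making a tension claim need to measure force at more than one dose. Your variable is osmolarity itself, which the dilution sets directly. Your conclusion holds whatever the tension does.

You can run it as follows.

1. Label the cells so that you can trace their outlines, and let them settle on fibronectin in your fMLP medium.
2. Pretreat half the dishes with the blocker and the rest with the same amount of vehicle.
3. Warm the water to the imaging temperature. Supplement it with 10 nM fMLP and with blocker or vehicle, so that their concentrations stay constant.
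4. Collect several baseline z-stacks of each field.
5. Gently add 500 µl of the supplemented water. The volume needed is V(C₀/C − 1), with V the starting volume, C₀ the starting osmolarity and C the target, so 500 × (280/140 − 1) gives 500 µl. Give the usual control dishes 500 µl of matching isotonic medium.
6. Image the same cells at regular intervals for twenty minutes, sampling most often at the start to catch the peak.
7. Divide each cell's volume by its own baseline. Calculate fractional recovery as (peak volume − final volume)/(peak volume − baseline volume).

Repeat the experiment with independent cultures, compare recovery between blocker and vehicle, and report the result as the blocker's effect on volume recovery at 140 mOsm.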